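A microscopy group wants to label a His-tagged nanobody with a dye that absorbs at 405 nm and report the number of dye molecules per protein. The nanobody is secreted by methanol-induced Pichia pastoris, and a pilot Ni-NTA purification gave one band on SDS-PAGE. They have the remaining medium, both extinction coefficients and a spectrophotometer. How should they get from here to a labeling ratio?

The usual route is to wash with imidazole, elute, label and assign all absorbance at 405 nm to dye. However, Pichia proteins can carry a yellow pigment that gels miss and that absorbs broadly near 400 nm.

Absorbances add, so in a 1 cm cell:

A405 / ε(dye) = dye concentration + A405(pigment) / ε(dye).

Pigment therefore counts as dye and should be removed before labeling. It clings to the protein through imidazole and high salt, so hold the protein on resin and strip it with the detergent lauryldimethylamine N-oxide (LDAO). Triton X-100 does not work.

Dialyze the medium against PBS and load Ni-NTA. In 20 mM Tris, 150 mM NaCl, pH 8.0, wash with 20 column volumes containing 20 mM imidazole, **20 containing 1% LDAO, then 30 without detergent**. Elute with 300 mM imidazole.

Evidence covers only a few nanobodies, so compare yield and binding with an untreated portion. Once absorbance at 350–500 nm is undetectable, the pigment term vanishes. Exchange into labeling buffer, label, remove free dye and calculate the ratio normally.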